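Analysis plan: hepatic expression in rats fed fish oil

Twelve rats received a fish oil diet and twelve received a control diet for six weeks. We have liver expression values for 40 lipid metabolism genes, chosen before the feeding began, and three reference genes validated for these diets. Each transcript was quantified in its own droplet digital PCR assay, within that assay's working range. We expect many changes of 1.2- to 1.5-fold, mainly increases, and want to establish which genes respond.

Normalization will use the reference genes in the standard way. Small, predominantly one-directional changes call for caution on microarrays, where hybridization signals and whole-array processing such as RMA can leave errors that curve with intensity. Here, concentrations come from counting positive droplets in separate assays. There is no shared intensity response, and samples are never forced into a common distribution, so no curve-based correction will be applied.

For each animal, we will take log2 concentrations and subtract the mean log2 concentration of the three reference genes. Wells with fewer than 10,000 accepted droplets or poorly separated droplet clusters will be repeated, with that decision made blind to diet.

Each gene will be compared between diets by a two-sided Welch's t-test, with the rat as the unit of analysis. The 40 p-values will be adjusted by the Benjamini–Hochberg procedure at an FDR of 0.05. We will report every fold change with its 95% confidence interval, and will interpret an excess of increases as a response to the diet.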